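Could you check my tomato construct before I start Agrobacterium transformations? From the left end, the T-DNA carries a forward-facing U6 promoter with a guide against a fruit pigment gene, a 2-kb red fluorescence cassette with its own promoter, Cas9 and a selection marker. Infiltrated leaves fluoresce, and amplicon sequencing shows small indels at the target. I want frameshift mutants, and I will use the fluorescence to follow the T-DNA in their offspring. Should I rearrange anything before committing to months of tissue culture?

The usual approach is to build one layout, confirm that it works and start transformation. Its flaw appears when a promoter is meant to stimulate homology-directed repair by reading into a donor. The benefit can then depend on which end carries the promoter, so a single layout can miss it entirely.

You, however, want frameshifts, which arise by end joining without a repair donor. Your U6 promoter is there to make the guide, and the indels show that it does. The fluorescence cassette simply travels with the T-DNA wherever that integrates. Keep the construct and proceed as usual.

1. Verify the plasmid by sequencing. Check that the guide cuts an early coding exon shared by the relevant transcripts, and note any close matches elsewhere in the genome.
2. Transform cotyledon explants and regenerate shoots under selection. Include untransformed explants with and without selection to check that it kills and that the tissue can regenerate.
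3. Keep track of which shoots come from separate explants, so that you can count independent events.
4. Amplify and sequence the target in each rooted plant, alongside a wild-type control. Favor plants with frameshifts in both alleles, remembering that they may be chimeric.
5. Estimate the fraction p of useful plants from your first batch, since leaf infiltration predicts it poorly. If you need another line, ln(0.05)/ln(1−p) further plants give a 95% chance of at least one.
6. Self several independent mutants and pick nonfluorescent offspring. Confirm the absence of the T-DNA by PCR, because a silenced reporter also looks dark.
7. Sequence the target again, check the likeliest off-target sites and keep homozygous frameshift plants. Compare fruit color with the wild type in at least two independent lines.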